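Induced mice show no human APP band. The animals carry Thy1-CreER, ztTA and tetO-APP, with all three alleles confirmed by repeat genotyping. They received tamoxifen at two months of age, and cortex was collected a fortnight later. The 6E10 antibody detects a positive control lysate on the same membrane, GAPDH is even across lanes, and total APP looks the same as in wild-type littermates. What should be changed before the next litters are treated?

The usual first move is to give more tamoxifen, on the reasoning that a CAG-driven line that works well with reporters cannot be at fault. However, ztTA can yield no detectable cortical APP transgene with neuronal CreER drivers. Extra tamoxifen may only cost animals, since intensive dosing can be lethal, especially in older mice.

The most useful change is to rebuild the cross with ROSA-LNL-tTA. Despite its weaker promoter, expect total APP at roughly double or triple the normal amount.

While those mice breed, use leftover cortex to locate the break. Test for stop-cassette excision by PCR, then for tTA transcripts. An intact cassette points to recombination, excision without transcripts points to converter expression, and finding both points further downstream.

Verify the replacement in about four induced triples, alongside uninduced triples and nontransgenic, responder-only and converter-plus-responder controls. Require a 6E10 band before quantifying with Y188 or breeding more.

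Why ztTA fails is unknown. The evidence is narrow and a colony-specific defect remains possible, so the line may still work in other crosses.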